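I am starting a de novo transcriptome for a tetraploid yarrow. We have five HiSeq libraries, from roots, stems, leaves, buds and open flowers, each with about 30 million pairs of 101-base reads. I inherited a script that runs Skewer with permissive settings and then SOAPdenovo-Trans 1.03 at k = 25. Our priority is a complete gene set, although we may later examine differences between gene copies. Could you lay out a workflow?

Change the pairing in that script first. SOAPdenovo-Trans at k = 25 copes poorly with permissively trimmed reads and may recover only about half as many BUSCO genes as it would after strict trimming.

1. Pick the assembler before preparing reads. I would default to Trinity or Trans-ABySS. With either, your gentle Skewer settings can stay, as they usually give a small gain in completeness.

2. Correct each raw library with `run_rcorrector.pl -1 R1.fq -2 R2.fq`. Save the uncorrected files for your work on gene copies, because correction can remove true differences in a tetraploid.

3. For every production run of SOAPdenovo-Trans, follow correction with Trimmomatic. Clip your kit's adapters with ILLUMINACLIP, then apply SLIDINGWINDOW:4:15 and MINLEN:30. Nearly one read in four may disappear. Leave the settings alone, because this assembler can build more genes from the smaller, cleaner set.

4. Verify the choice on the leaf library by assembling it after each kind of trimming. Compare BUSCO recovery, the proportion of transcripts with complete open reading frames and the mapping rate. When all three are poor, particularly with elevated GC content, search for adapters and tighten the trimming before suspecting depth. This check matters because the evidence covers few species and does not establish Q15 as the best threshold.

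5. Run SOAPdenovo-Trans on the strict set at k = 21 and with several k-mers, and compare it with Trinity. It can draw level or come out ahead in completeness, though combining k-mers sometimes sacrifices contiguity and accuracy.

6. Bring in all five tissues with the winning settings. Build one assembly from pooled reads and another by merging and clustering separate assemblies. Pooling can lose genes found in single libraries, whereas merging can leave redundancy, so choose by complete and duplicated BUSCO genes. Expect some real duplication in a tetraploid.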